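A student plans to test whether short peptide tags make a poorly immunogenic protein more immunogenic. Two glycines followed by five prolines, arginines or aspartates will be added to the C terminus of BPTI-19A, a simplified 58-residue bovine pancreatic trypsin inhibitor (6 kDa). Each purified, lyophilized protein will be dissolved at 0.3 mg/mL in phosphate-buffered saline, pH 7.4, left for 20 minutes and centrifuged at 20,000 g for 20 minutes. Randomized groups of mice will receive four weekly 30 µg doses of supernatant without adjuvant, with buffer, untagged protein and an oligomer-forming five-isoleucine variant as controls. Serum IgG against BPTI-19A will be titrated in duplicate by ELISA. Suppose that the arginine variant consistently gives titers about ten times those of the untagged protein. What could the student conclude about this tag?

Let's follow the protein from vial to mouse and ask what, besides the tag, could give us tenfold more antibody.

Aggregation comes first, because aggregates can be strongly immunogenic. Lyophilization can leave clumps, phosphate can bridge arginines, and our spin removes large particles but leaves small oligomers. For this to explain the result, though, the arginine variant would have to associate appreciably more than the untagged protein given the same handling. We have only about 45 µM of a small protein, and five extra positive charges generally improve solubility. Roughly 10 mM phosphate in physiological salt is a weak cross-linker for so short a tail. Five isoleucines provide a sticky hydrophobic patch, but we have no comparable reason to expect oligomers here.

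Next, what do the tube and the spin do to the dose? A cationic tail can stick to surfaces, but at 0.3 mg/mL that loss should be small. The tag's mass also means roughly 13% fewer molecules per dose. Both effects work against the increase. To create it through unequal dosing, we would have to lose most of the untagged protein in the pellet, which is unlikely at this concentration.

Finally, arginines can bind endotoxin if the protein was made in bacteria. That would matter if purification left an adjuvant dose selectively in this variant. It is worth a routine lot check, but nothing given points to such carryover.

So we can conclude that the two-glycine, five-arginine tag makes BPTI-19A more immunogenic in these mice without added adjuvant, raising IgG titers against the protein about tenfold. The injected material is most likely monomeric, which light scattering on the supernatant could document. Better uptake of a cationic protein is a plausible mechanism, but the experiment does not establish that, or show that the tag works on other proteins.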